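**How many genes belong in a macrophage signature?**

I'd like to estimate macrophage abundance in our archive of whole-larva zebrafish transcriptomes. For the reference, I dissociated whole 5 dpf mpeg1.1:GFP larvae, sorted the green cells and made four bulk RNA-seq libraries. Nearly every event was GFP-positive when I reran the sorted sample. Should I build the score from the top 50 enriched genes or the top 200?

**Best answer:** First establish which cell type expresses each gene, because that matters more than list length. At 5 dpf, your gate also collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They express *mpeg1.1* themselves, so autofluorescence gating keeps them and rerunning the sample only confirms that they are green. Your score could rise without a single extra macrophage.

1. Obtain single-cell data from the same stage and sort.
2. Annotate macrophages (*mfap4*), metaphocytes (*cldnh*, *epcam*), dendritic-like cells (*flt3*, *spock3*), NK-like cells (*eomesa* or *gata3*) and neutrophils (*mpx*, *lyz*). Set aside unidentified *rbp4*/*col1a2* cells too. These labels rest on markers, so treat them as provisional.
3. Sum macrophage counts within each biological replicate to make the reference.
4. Keep genes that are high there and low in both the other clusters and GFP-negative tissue.

If you prefer a bulk reference, cross in red *mfap4* and collect double-positive cells. That remedy needs testing in your fish: confirm by qPCR that the unwanted markers drop, especially the dendritic-like ones.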